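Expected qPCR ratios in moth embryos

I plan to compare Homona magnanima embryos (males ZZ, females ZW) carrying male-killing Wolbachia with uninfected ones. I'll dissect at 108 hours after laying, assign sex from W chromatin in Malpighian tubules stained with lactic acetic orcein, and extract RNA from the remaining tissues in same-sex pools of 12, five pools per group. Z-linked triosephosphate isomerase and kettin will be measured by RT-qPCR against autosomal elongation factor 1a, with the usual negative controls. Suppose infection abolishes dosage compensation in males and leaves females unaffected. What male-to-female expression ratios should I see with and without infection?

Males carry two Z chromosomes and females one, while both carry two copies of elongation factor 1a. Compensation in moths generally works by lowering male Z output to about the female level, so losing it should roughly double male Z-linked transcripts. Because the same amplicons are compared between sexes, gene-specific differences in reverse transcription and detection cancel.

The reference might not cancel so cleanly, since infected males are also heading towards death and may be delayed or deteriorating. A general loss of RNA affects target and reference together, so only a selective change matters. Elongation factor 1a would have to double relative to other transcripts to hide the effect, or halve to mimic it. In embryos developed and intact enough for tubule dissection, a smaller shift is likelier. Delay could affect the muscle gene kettin, but is unlikely to move a glycolytic gene equally, so agreement between the two targets is informative.

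Sexing errors might also be unequal, because males are identified by the absence of W chromatin and a poor female preparation could be scored as male. However, even two females in a pool of 12 would only lower a ratio of 2 to roughly 1.8, assuming similar RNA yields. W chromatin also reports chromosomal sex, so it remains valid if Wolbachia feminises gene expression.

The expected male-to-female ratio for both genes is therefore about 1 without infection and about 2 with infection, the latter corresponding to a normalised Ct roughly one cycle lower in males. Infected and uninfected females should match. If either gene is only partly compensated normally, its uninfected ratio will lie somewhat above 1 and its rise towards 2 will be correspondingly smaller.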